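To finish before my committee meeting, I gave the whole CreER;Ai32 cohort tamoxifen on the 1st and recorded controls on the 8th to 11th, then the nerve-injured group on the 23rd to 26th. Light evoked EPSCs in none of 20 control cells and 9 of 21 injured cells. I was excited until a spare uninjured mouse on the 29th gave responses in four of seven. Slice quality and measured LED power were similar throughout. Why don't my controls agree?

Your controls most likely disagree because they had different amounts of time to express ChR2. The first were recorded 7 to 10 days after tamoxifen, the injured mice at 22 to 25 days, and the spare at 28. ChR2 builds up for weeks after recombination, so the early controls probably had connections that light couldn't yet drive.

Unfortunately, that confounds injury with expression time. Your late control responded in 57% of cells and the injured group in 43%, so these data don't show an injury effect. One mouse can't rule one out either.

Here's what I'd do:

1. Check expression with what you have. Compare YFP in any saved early and late tissue using identical imaging settings, and look for recordings of direct photocurrents. Dimmer processes and smaller currents early on would support this explanation. If the early mice have no YFP at all, check their genotypes and dosing records.

2. Record any remaining uninjured mice now, ideally alongside remaining injured ones. That is the quickest useful comparison before your meeting.

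3. Repeat with a fixed interval, about four weeks or more after tamoxifen, interleaving sham and injured mice and recording blind if possible. Stagger dosing so each animal has the same interval, and leave a couple of weeks before surgery so lingering tamoxifen doesn't label cells that switch on the driver after injury.

4. Patch a few YFP cells in every mouse to measure photocurrent and confirm that your flash makes them spike. An absent EPSC means little without that. Treat the mouse as the experimental unit, with perhaps five or six per group as a starting point.

For the committee, plot each mouse's response rate against days since tamoxifen, including the spare. You can say that you detect the connection, that an extra control exposed a timing confound, and that the matched experiment is next.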